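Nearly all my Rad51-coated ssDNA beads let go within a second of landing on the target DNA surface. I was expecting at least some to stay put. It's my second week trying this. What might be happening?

Most likely your filaments are going inactive before they reach the target. Assuming this is human Rad51 in magnesium and ATP, it hydrolyzes the ATP and lingers on the DNA in an ADP-bound form that pairs poorly. Brief contacts are also normal during the homology search, so even a good experiment may keep only a minority of beads.

I'd first replace the magnesium with 2 to 5 mM calcium chloride, which slows hydrolysis. Use 1 to 2 mM fresh ATP at pH 7.5, with about 50 mM KCl and no phosphate. Load with roughly 1 µM Rad51, and at least one monomer per three nucleotides, for 5 to 10 minutes at 37 °C. Keep calcium and ATP in every wash and in the chamber. AMP-PNP with magnesium is a good alternative if calcium clumps the beads. Yeast Rad51 usually needs help from Rad54 to pair efficiently.

Next, check the DNA design on paper. The ssDNA needs a good stretch of homology, ideally 50 bases or more, and should be complementary to the anchored strand. Otherwise, complete exchange on a short target releases the bead.

The target could also be sparse or blocked. A fluorescent DNA stain in a spare chamber will show whether it's there. Excess Rad51 coats duplex DNA and inhibits pairing, so remove or dilute the free protein before adding beads. If you use flow or a magnet, leave it off for the first 5 to 10 minutes so that young joints can grow.

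To sort these out in one session, compare your current buffer with the calcium buffer, each with homologous and nonhomologous beads, and count how many of about 100 stay for a minute. Also try protein-free beads on a complementary single-stranded surface. If those won't tether, fix the DNA attachment first. If they do but calcium doesn't help, test your Rad51 in a gel D-loop assay or borrow a proven aliquot.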